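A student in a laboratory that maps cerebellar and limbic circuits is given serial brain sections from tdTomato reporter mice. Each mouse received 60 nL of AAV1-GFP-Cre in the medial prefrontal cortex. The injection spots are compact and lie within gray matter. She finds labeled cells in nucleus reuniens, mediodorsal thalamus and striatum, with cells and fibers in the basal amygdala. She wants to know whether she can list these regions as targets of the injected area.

**1. What is the usual way to read such a map, and where can it fail?**

One verifies the injection site and assigns downstream labeling to it. This can fail when virus travels along white matter and infects a second population without visibly enlarging the spot. After cerebellar nuclear injections, AAV1-Cre can infect parabrachial neurons, probably by way of the superior cerebellar peduncle, although the evidence is only qualitative. Those neurons then label reuniens and the amygdala. Since a little Cre switches the reporter fully on, their targets look like cerebellar ones. Such injections call for a search of the parabrachial nucleus for GFP as bright as the injection core.

**2. Does that concern apply to her reuniens and amygdala labeling?**

It does not. Her virus went into medial prefrontal cortex, far from the peduncle, so the injected fluid had no such path to the parabrachial nucleus. Reuniens and the basal amygdala are also well-established prefrontal targets, as are mediodorsal thalamus and striatum. Their labeling is expected and gives her no reason to exclude animals or mark the regions as unresolved.

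**3. How should she finish the analysis?**

She should proceed in the ordinary way. First, she aligns the sections to an atlas and records which prefrontal subdivisions contain the core. Second, she inspects the neighboring cortex and adjoining white matter, here the forceps minor, as she would for any injection. Third, she scores cell bodies and fibers separately in each region, using consistent imaging settings. Fourth, she compares the list with conventional tracing. AAV1 can also travel retrogradely, so cell bodies in reciprocally connected regions, including these thalamic nuclei and the basal amygdala, need not all be postsynaptic. Finally, she reports the regions as prefrontal targets in agreement with known anatomy, with that standard qualification about individual cells.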